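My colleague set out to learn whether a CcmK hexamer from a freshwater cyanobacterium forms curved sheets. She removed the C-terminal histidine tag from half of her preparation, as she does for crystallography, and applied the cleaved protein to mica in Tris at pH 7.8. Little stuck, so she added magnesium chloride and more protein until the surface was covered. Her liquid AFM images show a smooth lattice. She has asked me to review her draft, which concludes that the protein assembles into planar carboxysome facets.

The images show that the protein can lie flat on mica, but they do not establish its preferred shape. Direct adhesion probably overpowers the weak contacts between hexamers, so a sheet that tends to curve could give the same picture. The most useful change is to image the uncleaved half. Its cationic tags can attach to the negative surface while the linkers leave the sheet free to bend. I recommend the following procedure.

1. Keep the tag, linker and protease site intact. Find the C-termini in the structure, because that face will probably point down.

2. Exchange the protein into MES or phosphate at pH 6.5, with no divalent cations. Histidine tags bind mica much better below pH 7, and these buffers favor extended curved assemblies of carboxysome proteins.

3. Put 50–100 ng on fresh mica, aiming for islands with exposed surface between them. If none appear, go to pH 6.0 or add a little protein before resorting to magnesium. Coverage can rise suddenly.

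4. Rescan over tens of minutes, up to about an hour, adjusting time and monovalent salt as needed. Leave out glutaraldehyde, which can break up sheets. Analyze each scan separately, since the patches remodel.

5. Compare the height above mica with the hexamer's structural thickness. An excess of around a nanometer supports tethering.

6. Section individual patches and calculate slope as arctan(rim rise / horizontal distance). A rise far below one hexamer thickness is unlikely to be a second layer, and a curved patch without neighbors is unlikely to reflect crowding.

7. If more constructs are available, try a different linker or a short lysine tag, and see whether a related protein with the same tag stays flat.

She may still find flat sheets, as some proteins give them even when tethered. If she finds curvature, the draft should say that it was seen on mica and does not prove curvature in cells. She also cannot attribute the difference to the tag alone, since buffer, magnesium and loading will have changed too.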